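In cleared HEK293 cell lysate, the fluorescent kinase sensor Green Camuiβ yields a large fraction of species smaller than the full CaMKII complex, whereas the same design built on the α isoform runs at full size. Assuming that a validated design transfers between isoforms would miss this difference.

Each sensor is a CaMKII subunit tagged with GFP at one end and an energy acceptor at the other. One possible explanation is that these tags disturb β assembly. Alternatively, β may yield small species in this preparation however it is tagged, or the sensor may be cleaved.

Assembly matters because CaMKII prolongs its activity through phosphorylation between neighbouring subunits. In neurons, removing that phosphorylation site makes an α sensor's signal decay about ten times faster. Whether the smaller β species alter signals isn't established.

Check a new sensor by size-exclusion chromatography beside a singly tagged reference of the same isoform. This is a workable recipe:

1. Transfect HEK293S GnTI- cells (2 million per well) separately with 2 µg of each construct. After 48 hours, sonicate in 250 µl Tris-buffered saline and spin at 70,000 r.p.m. for 10 minutes in a TLA110 rotor.
2. Run 20 µl of supernatant on a Superose 6 10/300 column at 0.4 ml/min, detecting GFP with 475 nm excitation and 507 nm emission. Include GFP-tagged CaMKIIα to mark where full complexes elute. Later peaks indicate smaller species.
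3. Run supernatant and pellet on a denaturing gel and probe for the tag to reveal fragments or protein lost in the spin.

Read the gel first. If fragments appear, address cleavage and repeat. If most protein pellets, or both sensor and reference elute late, change the extraction and test untagged protein before blaming the design. Detect untagged protein in column fractions with a CaMKII antibody. If only the sensor elutes late and it is full length, first try different linkers or tag positions, then retest. If both are intact and run at full size, proceed to functional calibration, using mutants that lack calmodulin binding or the phosphorylation site as controls.

The existing one- and two-acceptor α sensors assemble normally in HEK293 lysate and need no new sizing if used unchanged. Sensors that work as monomers have no assembly to check, although they can still be cleaved.

The outcome isn't established for other β constructs, γ or δ versions, or Green Camuiβ in neurons. For these, and for other sensors moved between isoforms whose readout depends on subunit contacts, check size in extracts of the cells you will image before interpreting amplitude or decay as isoform biology.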